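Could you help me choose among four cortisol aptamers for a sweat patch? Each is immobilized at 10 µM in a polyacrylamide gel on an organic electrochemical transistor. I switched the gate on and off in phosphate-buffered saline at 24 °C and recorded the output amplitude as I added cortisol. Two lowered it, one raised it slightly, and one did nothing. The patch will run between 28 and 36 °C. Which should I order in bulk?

The usual choice is the largest responder on the bench, but that ranking may hold only at 24 °C. A signal can vanish or reverse with temperature while binding persists, apparently because the aptamer refolds differently. Keep all four for now. Cortisol's neutrality is no obstacle, since even dilute gels in saline can respond, evidently through capacitance.

Cast three gels per candidate, plus matched nonspecific DNA controls. Hold them at 21, 25, 28, 32 and 36 °C. At each temperature, let the blank amplitude ΔV₀ stabilize, then add ascending cortisol concentrations, waiting 15 minutes each time. Record R = ΔV − ΔV₀ with its sign. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free cortisol concentration and KD an apparent value.

Add temperatures around any null or reversal, and use calorimetry to see whether a silent candidate still binds. Order the one that stays strong with one sign from 28 to 36 °C. The evidence covers just two aptamers on one platform, so yours may never reverse.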